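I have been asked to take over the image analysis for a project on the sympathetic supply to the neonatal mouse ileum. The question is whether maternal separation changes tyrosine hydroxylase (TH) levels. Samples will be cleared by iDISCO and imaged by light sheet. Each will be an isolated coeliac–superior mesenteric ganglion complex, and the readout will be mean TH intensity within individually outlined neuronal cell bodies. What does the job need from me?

TH in cleared tissue from newborn mice makes me think of the trouble with measuring ileal wall. Images of that tissue show that a seemingly undamaged piece can be short of some outer muscle and its myenteric plexus, and that the nerve bundles running into it are intensely bright. That matters when intensity is pooled over a volume of gut, because the volume may contain different structures from one animal to the next.

My samples, however, are isolated ganglia. The ileum is where some of these neurons send their axons, but none of it will be in the stacks. There is no muscle coat to lose and no pair of plexuses whose completeness could vary. Each value also comes from inside one outlined cell body, so bundles entering the gut wall cannot contribute to it.

The ordinary analysis is therefore the right one. I will outline the cell bodies, take the mean TH intensity of each, summarise the values by pup, and compare the separated litters with the controls.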